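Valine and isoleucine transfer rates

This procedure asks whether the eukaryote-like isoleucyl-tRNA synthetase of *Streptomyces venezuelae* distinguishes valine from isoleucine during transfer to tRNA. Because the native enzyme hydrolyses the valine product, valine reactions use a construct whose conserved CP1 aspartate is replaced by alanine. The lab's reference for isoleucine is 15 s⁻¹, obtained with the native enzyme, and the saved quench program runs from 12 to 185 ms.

A quick comparison of mutant valine transfer with the 15 s⁻¹ reference could report discrimination where there is none. The editing substitution can itself slow transfer severalfold, although it is distant from the synthetic site. With threefold slowing, the saved program would also stop at only about 60% completion.

1. Measure both isoleucine and valine with the mutant. This matters most, because it separates the effect of the amino acid from that of the mutation. Do not skip isoleucine on the grounds that the *E. coli* mutant transfers normally, as orthologues differ.
2. Take 5 s⁻¹, a third of the reference, as the opening estimate. Support for this factor is narrow and the mechanism is unknown, so the next steps test it.
3. Preform each adenylate on the enzyme and mix with limiting labelled tRNA. This isolates transfer, whereas steady-state charging may reflect product release.
4. For each amino acid, quench one sample at 140 ms and another at 1.8 s. These times are about three and forty native half-lives, so even a fivefold slower reaction will finish by the second.
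5. Correct both for background and divide the first by the second. This fraction, f, will be near 0.88 at the native rate and near 0.5 at a third of it. Convert it using k = −ln(1 − f)/0.14 s.
6. Cover 0.25, 0.5, 1, 2 and 4 half-lives, using t½ = 0.693/k, so that the whole rise is defined. At 5 s⁻¹, this means about 35, 70, 140, 280 and 550 ms.
7. Fit y = y₀ + A(1 − exp(−kt)). Require a clear plateau and the same k with doubled enzyme, which guard against an unfinished reaction and slow binding.
8. Divide the mutant's isoleucine constant by its valine constant to express discrimination. Never rescale either by the threefold planning factor, which is only a guess.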